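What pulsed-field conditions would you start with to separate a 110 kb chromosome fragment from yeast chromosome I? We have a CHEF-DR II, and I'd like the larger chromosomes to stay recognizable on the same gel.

Chromosome I is about 230 kb, so a broad ramp should separate the two easily.

1. Cast 1% pulsed-field agarose in 0.5× TBE, and circulate the buffer at 14°C.
2. Run at 6 V/cm for 22 hours, ramping the switch time from 20 to 100 seconds. The DR II angle is fixed at 120°.
3. Load thin plug slices beside a lambda ladder and the parent strain without the fragment, and stain after the run.

The fragment should sit well below chromosome I, with the larger chromosomes recognizable, although some will comigrate and the largest may compress. For accurate sizing, use 5 to 25 seconds for 20 hours, sacrificing the upper pattern. If the fragment is faint, blot with a vector probe, since small bands bind less stain.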